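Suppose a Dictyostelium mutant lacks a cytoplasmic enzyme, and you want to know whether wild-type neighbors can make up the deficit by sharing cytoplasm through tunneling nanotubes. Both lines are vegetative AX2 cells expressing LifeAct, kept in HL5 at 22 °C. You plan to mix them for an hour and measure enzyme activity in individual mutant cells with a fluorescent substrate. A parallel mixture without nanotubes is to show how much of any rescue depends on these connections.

Prepare the tube-free mixture with 50 µM cytochalasin D, and validate it in both lines before measuring rescue. This treatment leaves no detectable nanotubes.

Latrunculin B seems a natural choice because the tubes are built on F-actin. In these cells, however, 10 µM makes tubes more than ten times as common, connecting about a third of cells instead of a few percent. Rescue that persisted in such a mixture could wrongly be declared independent of tubes. Latrunculin A is unlikely to do better, since tubes appear with it too, although the imaging behind that is unquantified.

Validate the control as follows.

1. Prepare four conditions with equal DMSO: vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and both drugs together.
2. Treat for 20 minutes to an hour, matching the rescue assay. The effects are not established for longer exposures.
3. Count tubes in live cells, because fixation damages them. Use brightfield or a promptly imaged membrane stain so that scoring does not depend on F-actin.
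4. Give most weight to the combined treatment. Untreated cells have only about one tube per hundred cells, which is hard to tell from zero, whereas losing the abundant tubes induced by latrunculin B is obvious.
5. Wash out the drugs and check that shape and movement return. Most of the latrunculin B increase should be gone in 30 minutes. Cell health at this cytochalasin D dose has not been established, so the check is essential.

Even a validated control needs careful reading. Cytochalasin D can also affect engulfment and motility, so reduced rescue does not by itself implicate nanotubes.

If tubes persist or rise with latrunculin B, vanish in both cytochalasin D conditions, and both lines recover, run the rescue assay with cytochalasin D. If tubes survive or recovery fails, change the dose or the inhibitor first.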